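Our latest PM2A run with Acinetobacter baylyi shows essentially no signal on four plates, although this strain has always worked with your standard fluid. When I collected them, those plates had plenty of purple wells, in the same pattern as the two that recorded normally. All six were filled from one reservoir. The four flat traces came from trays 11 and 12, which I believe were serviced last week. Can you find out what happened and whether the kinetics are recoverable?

This looks like a reading fault on trays 11 and 12. The matching purple patterns show that the cells, fluid and dye worked. I can't access your instrument or its service records, but these are the likely causes, in order:

- The trays may have been misseated or misaligned during servicing, so the camera sampled the wrong areas. They would need reseating and recalibration.
- The plates may have been assigned to the wrong positions, so empty slots were read. Compare the run setup with where they actually sat.
- The trays may not have moved into reading position. Look for movement errors in the log.

The quickest test is to run a developed purple plate for a few reads in tray 11, tray 12 and a good tray. Failure only in 11 and 12 points to hardware, while normal readings suggest a setup error.

The kinetics may be recoverable if images showing the wells were saved, or if the data were logged under other positions. Back up the run folder and ask Biolog support about reanalysis. Otherwise, the time courses are lost.

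If you still have the plates, photograph them and read them at 590 nm now as late endpoints. Repeat the four in other trays, and send the logs and test results to the service engineer before using 11 and 12 again.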